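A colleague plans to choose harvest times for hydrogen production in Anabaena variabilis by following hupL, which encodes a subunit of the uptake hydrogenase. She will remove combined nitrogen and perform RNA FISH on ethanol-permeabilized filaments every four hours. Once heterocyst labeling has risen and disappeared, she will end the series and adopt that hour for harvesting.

That rule could select a temporary blank. In ethanol-treated PCC 7120, heterocyst cox2 labeling lasts about 20 hours from step-down, is absent at 24, and is back at 48, including in mature-looking cells. Whether hupL in her strain behaves similarly needs a pilot.

She should sample through at least 48 hours, staging cells by pigment and envelope, with ribosomal RNA and no-probe controls alongside. Times when only vegetative cells take the ribosomal probe say nothing about heterocyst hupL. I recommend choosing a harvest time only after RT-qPCR confirms the decline.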